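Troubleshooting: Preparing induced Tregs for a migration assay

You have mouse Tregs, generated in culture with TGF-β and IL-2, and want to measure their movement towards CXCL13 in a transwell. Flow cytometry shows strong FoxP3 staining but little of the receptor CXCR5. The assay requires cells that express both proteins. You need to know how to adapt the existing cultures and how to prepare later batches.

The customary fix is to transfer the cells into IL-6, IL-21 and anti-IL-2, but this buys CXCR5 at the expense of FoxP3. Your migrating cells would mostly no longer be Tregs. Although Tregs recovered from immunised mice keep FoxP3 in IL-6/IL-21 with TGF-β, culture-induced ones largely do not.

Wash out the added IL-2, which represses CXCR5, and replate with only TGF-β, anti-IFN-γ and anti-IL-4. Begin titrating at 5 ng/mL, 10 µg/mL and 10 µg/mL respectively. TGF-β itself promotes CXCR5, and the IL-2 made by the cells should be left unblocked to protect FoxP3.

For later batches, give naive CD4 cells those same three reagents from the moment of activation. Use 4×10⁴ cells in 200 µL complete RPMI per flat-bottom 96-plate well, precoated with 2 µg/mL each of anti-CD3 and anti-CD28. A single 3.5-day culture should make some 40% or more double-positive.

Support for this is limited to one laboratory's mouse cultures, and markers do not prove migration. Stain both input and migrated cells for CXCR5 and intracellular FoxP3.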